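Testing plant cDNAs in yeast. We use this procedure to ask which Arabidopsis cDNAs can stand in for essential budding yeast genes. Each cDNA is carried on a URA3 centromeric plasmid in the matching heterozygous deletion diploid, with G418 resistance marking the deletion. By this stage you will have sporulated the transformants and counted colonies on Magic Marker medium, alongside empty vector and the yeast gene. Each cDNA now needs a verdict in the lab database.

1. Dissect tetrads for every negative or doubtful cDNA, with both controls. Plating can miss roughly a third of real rescue, sometimes even by the yeast gene. A good control plate shows only that strong rescue is visible.
2. Grow spores on nonselective medium for about a week, so slow growers appear.
3. Look for third or fourth survivors, however small, because empty vector allows only two.
4. Replica-plate to establish deletion and plasmid dependence. Rescued spores grow on G418 and without uracil, but fail on 5-FOA.
5. Begin with twenty tetrads and continue to about fifteen plasmid-bearing wild-type spores, since a similar number of deletion spores will have received the plasmid.
6. Enter "complements" for recurring rescue, adding "partial" for colonies consistently smaller than with the yeast gene. Enter "does not complement" only if adequate dissection finds none. If either control misbehaves in tetrads, enter "unresolved".
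7. Log plating and dissection separately, and compare them. The miss rate rests on little evidence and labs' results differ, so check it for plant cDNAs.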